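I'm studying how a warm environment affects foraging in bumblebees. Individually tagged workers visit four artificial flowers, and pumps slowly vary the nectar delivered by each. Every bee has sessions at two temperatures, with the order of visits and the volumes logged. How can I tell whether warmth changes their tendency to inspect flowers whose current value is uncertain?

Fit a choice model with a fading memory of all past visits, and let temperature change both its weight and its update rate. A simple stay bonus covers only the latest flower. Any longer attachment then looks like dislike of uncertainty, so warmth that erodes attachment could cancel out a loss of exploration in your estimates.

Set each flower's memory H to zero when a session opens. Following a visit, add α(1 − H) for that flower and subtract αH for the others, estimating α between 0 and 1. Obtain expected nectar μ from a Kalman filter. Score U from 0 to 3 according to how many different flowers the bee has tried since last visiting this one, giving unvisited flowers 3.

Predict the next visit with a softmax over β(μ + φU + ρH). Put temperature shifts on β, φ, ρ and logit α, partially pooled across bees. You want the group shift in φ.

Whether bees need the longer memory is something to test. Regress choices on several lags of visits and rewards, looking for visit effects beyond lag one. Also compare U with Kalman uncertainty on held-out data, since the count's advantage is tentative.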